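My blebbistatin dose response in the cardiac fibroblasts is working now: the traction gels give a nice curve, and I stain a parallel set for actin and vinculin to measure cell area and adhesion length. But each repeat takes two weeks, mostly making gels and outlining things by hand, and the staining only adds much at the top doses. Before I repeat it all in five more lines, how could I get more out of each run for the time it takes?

I'd keep the full traction curve but stain only vehicle and the top two doses, on one line first checking that this preserves your conclusions.

Cast gels in batches in multiwell glass-bottom plates, store them hydrated at 4 °C for up to two weeks, and coat just before use. Dose the same cells cumulatively, allowing about 30 minutes per step, then detach for the reference image. Include a time-matched vehicle well and compare once against your existing curve. Avoid blue light, which inactivates blebbistatin and is phototoxic, or use para-aminoblebbistatin after rechecking potency.

Automate outlines with Cellpose and adhesions with CellProfiler, validating against your manual measurements. Then run two or three lines together with a shared reference line, spending the saved time on independent repeats.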